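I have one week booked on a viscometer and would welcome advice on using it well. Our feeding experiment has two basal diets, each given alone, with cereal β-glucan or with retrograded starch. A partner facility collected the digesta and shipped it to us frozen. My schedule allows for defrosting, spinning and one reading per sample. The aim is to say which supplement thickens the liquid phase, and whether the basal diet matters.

Budget for two readings per sample, one before heating and one after. Simply defrosting can leave nearly all of β-glucan's effect hidden, making both supplements look inactive.

1. Mix the defrosted digesta, centrifuge it (12,000 × g, 10 minutes) and halve the liquid.
2. Keep one half unheated. Heat the other, sealed, for 10 minutes at 80°C, then mix and cool it. Include every group, since even unsupplemented controls rise by a factor of about two.
3. Hold measurement temperature and shear rate constant, and be ready for readings spanning two orders of magnitude.
4. Present both sets. Within each basal diet, subtract the heated control from each heated supplement group. Test the supplement-by-diet interaction with a gamma model and log link.

Do not expect heat to uncover a similar effect of retrograded starch. It probably redissolves β-glucan that clumped on freezing, but that is unconfirmed. You can test β-glucan's involvement by seeing whether lichenase thins a heated, cooled aliquot. Your ranking will describe recoverable thickening, so use fresh material for physiological values.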